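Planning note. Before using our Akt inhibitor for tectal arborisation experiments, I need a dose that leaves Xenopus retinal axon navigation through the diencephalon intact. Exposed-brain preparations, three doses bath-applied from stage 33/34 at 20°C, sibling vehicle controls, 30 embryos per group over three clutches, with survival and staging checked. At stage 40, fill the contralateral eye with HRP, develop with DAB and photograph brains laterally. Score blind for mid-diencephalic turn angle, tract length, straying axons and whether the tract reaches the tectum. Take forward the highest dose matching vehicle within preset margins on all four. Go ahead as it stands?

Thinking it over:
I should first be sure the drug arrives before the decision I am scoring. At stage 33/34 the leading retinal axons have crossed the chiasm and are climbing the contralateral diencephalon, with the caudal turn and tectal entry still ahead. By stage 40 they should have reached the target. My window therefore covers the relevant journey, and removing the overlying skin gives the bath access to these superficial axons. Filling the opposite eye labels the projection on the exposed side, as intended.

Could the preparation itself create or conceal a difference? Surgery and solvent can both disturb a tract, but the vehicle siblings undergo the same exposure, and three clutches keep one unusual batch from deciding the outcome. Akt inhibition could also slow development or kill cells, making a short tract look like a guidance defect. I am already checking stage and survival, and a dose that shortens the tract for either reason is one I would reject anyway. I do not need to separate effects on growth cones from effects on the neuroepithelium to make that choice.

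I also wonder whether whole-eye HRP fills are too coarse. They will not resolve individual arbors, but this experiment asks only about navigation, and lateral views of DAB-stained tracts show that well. What would a failure at the turn look like in those views, though? If every axon stopped, the tract would be short and miss the tectum. But a fill shows many axons together, and nothing says they must all be equally sensitive to the inhibitor. If many stopped and the remainder went on, I would see a thick bundle reaching the turn and a thinner one leaving it. That thinner bundle could have a normal angle, reach full length and enter the tectum without any straying. I would risk approving the dose and then studying arbors from only the axons that escaped its effect.

I therefore need a measure of how much of the tract gets through before I go ahead. In each well-filled brain I will measure, blind, the width at the turn and the greatest width beyond it, locating the turn by landmarks set in controls. The second divided by the first allows for differences in overall tract size and should fall with a partial stall, although it will not give the fraction of axons stalled. The dose I take forward must keep that ratio within a preset margin of vehicle, as well as passing the original four scores.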